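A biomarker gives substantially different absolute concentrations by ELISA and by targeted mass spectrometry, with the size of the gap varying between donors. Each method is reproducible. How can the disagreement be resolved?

Find out which molecular forms each method measures, then put both on a common calibrator. A calibration error alone gives a roughly constant ratio, so if the ratio varies between donors, my best bet is that their mixtures of forms differ. Plot the ratio against concentration first, since a constant percentage bias also produces varying absolute gaps.

I would consider these causes in order:

1. The methods see different fragments or isoforms. A sandwich ELISA needs two epitopes on one molecule or complex, whereas mass spectrometry counts anything containing the chosen peptide. Measure at least three peptides across the protein, including one between the epitopes.
2. Binding partners or autoantibodies mask epitopes, lowering the ELISA result. Try acid or detergent dissociation, treating the standards identically.
3. Heterophile antibodies or related proteins inflate the ELISA result. Add a blocker or change the antibody pair.
4. Digestion or enrichment recovery varies. Labelled peptides do not correct for those earlier losses, so run a digestion time course and ideally add labelled full-length protein at the start.
5. A variant or modification alters a peptide or epitope. One peptide reading half the others suggests a heterozygous variant, and should be replaced.

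For the quickest separation, take six to ten donors spanning the range of ratios, and run dilution series and intact protein spikes by both methods. Include the ELISA calibrator in the mass spectrometry run to expose any fixed bias. Disagreement among peptides points to fragments, variants or digestion, while nonparallel ELISA dilution points to masking or interference. Good spike recovery does not prove that native forms are measured equally.

If it remains unclear, immunodeplete with the ELISA capture antibody and measure the bound and unbound material by mass spectrometry, or test size exclusion fractions by both methods. Then align the assays using pooled native samples. If donor differences persist, report them as separate measurements with their own reference ranges, because no single conversion factor will work.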